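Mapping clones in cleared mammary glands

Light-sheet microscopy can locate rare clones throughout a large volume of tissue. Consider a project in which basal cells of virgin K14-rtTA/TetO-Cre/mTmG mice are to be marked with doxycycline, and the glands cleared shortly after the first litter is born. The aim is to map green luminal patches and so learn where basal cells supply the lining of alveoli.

Imaging more tissue also finds more background. Lactating glands of this genotype contain small labeled luminal clones even when doxycycline was never given, although induced virgins show purely basal labeling. A patch alone therefore cannot establish ancestry.

Clear glands from several untreated females with the same transgenes, parity and day of lactation. Count luminal clones per epithelial volume in each animal and compare groups. Roughly equal densities are best read as leak. For this project, map both groups, and assign basal origin only if a clear surplus is confirmed by another tracing method.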